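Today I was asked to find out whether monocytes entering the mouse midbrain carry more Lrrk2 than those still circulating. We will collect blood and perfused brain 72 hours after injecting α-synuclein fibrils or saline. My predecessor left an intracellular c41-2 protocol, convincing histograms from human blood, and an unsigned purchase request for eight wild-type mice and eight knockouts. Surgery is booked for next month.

Before signing, I need to ask whether those mice contain enough protein to see. The human histograms cannot tell me, because mouse macrophages in culture have around fivefold less. I could finish every surgery and find both genotypes sitting on top of each other. Shopping for clones afterward would leave the scarcity unchanged.

I will rewrite the request around JAX 012466, the BAC line overexpressing normal mouse Lrrk2 from its own promoter. That should bring myeloid cells into a measurable, roughly human range. Knockouts stay in every run, and a few nontransgenic littermates will show whether native protein is visible.

The approach has little independent confirmation, so I will titrate on spleen before any surgery. Separation in transgenics alone means endogenous protein is below detection. No separation in either group means I must troubleshoot the stain.

Then I will subtract matched knockout medians from transgenic medians, separately for blood and brain and for each Ly6C subset, and compare tissues within each animal. My report will state that these are overexpressing cells.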